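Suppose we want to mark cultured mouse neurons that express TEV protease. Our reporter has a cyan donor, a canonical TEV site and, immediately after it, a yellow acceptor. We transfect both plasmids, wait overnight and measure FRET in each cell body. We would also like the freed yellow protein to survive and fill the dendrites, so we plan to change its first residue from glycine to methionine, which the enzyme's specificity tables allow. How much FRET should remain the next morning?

A quick answer of "almost none" could be wrong by nearly the whole signal. Inside cells, a site pressed against a folded domain can stay mostly uncut overnight, probably because the protease has trouble reaching it. Any further slowing then shows in the endpoint.

Let R be corrected FRET efficiency with protease divided by that without. It approximates the uncut fraction. With first-order cleavage, a variant with relative rate f leaves R^f. If glycine leaves half uncut, and methionine just after the cut, at P1′, slows cleavage roughly tenfold, over nine tenths remains. Your neurons would appear to have no protease.

So keep the glycine, and insert a charged spacer of about ten residues, such as a FLAG epitope, before the acceptor. Expect nearly complete cleavage and better survival of the yellow fragment. Titrate the protease and compare designs at one subsaturating dose. You want R near zero, little scatter and a calibrated donor-to-acceptor ratio near one. These magnitudes rest on limited HeLa evidence, so run that check in your neurons.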